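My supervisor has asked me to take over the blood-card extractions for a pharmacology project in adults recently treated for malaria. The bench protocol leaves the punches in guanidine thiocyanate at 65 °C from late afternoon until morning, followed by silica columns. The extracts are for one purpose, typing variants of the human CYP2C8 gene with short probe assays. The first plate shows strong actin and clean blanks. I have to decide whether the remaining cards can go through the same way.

Malaria cards and a long, hot incubation make me pause. If I were looking for a few Plasmodium genomes, this schedule could lose them while giving me better human DNA, and actin would reassure me falsely. For that job I would stop lysis after one or two hours and judge recovery with a low-density parasite spot.

But what am I actually amplifying? CYP2C8 is in the participant's own genome, and nothing else will be tested in these extracts. The trouble arises when a host control stands in for a parasite target that behaves differently. My control and my target are both human, and human DNA recovery holds up under the longer incubation. Whether any parasite DNA survives has no bearing on a genotype call.

So the strong actin means what it appears to mean, and I will process the rest on the existing schedule. I will keep the extraction blanks, run reference samples of known genotype, and repeat anything that amplifies weakly or falls between clusters. There is no reason to add a timing comparison.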